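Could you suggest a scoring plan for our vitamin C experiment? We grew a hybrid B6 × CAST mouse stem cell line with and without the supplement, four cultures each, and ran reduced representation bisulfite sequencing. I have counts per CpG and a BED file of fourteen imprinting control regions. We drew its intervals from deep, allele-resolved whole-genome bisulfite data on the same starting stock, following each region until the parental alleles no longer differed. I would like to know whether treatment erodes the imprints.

You can intersect your CpGs with that file and score them directly. Strict overlap misses signal when approximate catalogue coordinates split or truncate a differentially methylated region, leaving informative sites in gaps or flanks. Your intervals already follow the full parental difference in these very cells, so there is no reason to merge or extend them.

1. Keep CpGs inside the intervals that have adequate depth, such as 20 reads or more in all eight cultures.

2. Compute 100 × methylated reads / total reads at each site. Average the retained sites for each region and culture, whether or not they change significantly.

3. Check that untreated cultures are near 50%. A region that has already lost methylation in those cultures says little about the supplement.

4. Compare treated and untreated scores with cultures as the replicates, and correct for the number of regions tested.

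5. Give the difference, its uncertainty and the CpG count for each region. If an interval has no adequately covered sites, mark it as unassessable.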